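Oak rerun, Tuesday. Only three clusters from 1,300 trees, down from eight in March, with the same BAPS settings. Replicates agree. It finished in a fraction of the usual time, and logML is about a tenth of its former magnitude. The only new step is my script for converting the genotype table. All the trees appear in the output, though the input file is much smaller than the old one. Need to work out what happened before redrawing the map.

My best bet is that the conversion script has dropped most of the loci. With the same trees, logML scales roughly with the number of genotypes scored, so I've probably given BAPS about a tenth of the data. That would also explain the small file, quick run and fewer clusters. Replicates would still agree, since they share the input.

The quickest check is to count loci in the March and Tuesday files. If only the first or last block survives, I should look for a wrong column range or a loop overwriting its output. Scattered losses suggest a filter, such as dropping every locus with any missing call. If all the loci are there, I'll count missing values in case valid calls failed to parse.

After fixing it, I'll compare a few trees against the source table, allele by allele. Native BAPS format needs two rows per diploid tree, one column per locus, the individual index last and a negative code for missing alleles. I'll also make the script stop if the counts of trees, loci or missing calls change.

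If the genotypes match but I still get three clusters, I'll rerun the March file. Eight clusters would point to formatting, and three to the BAPS setup, starting with maximum K. The old conversion route is my fallback, and the March map stays for now.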